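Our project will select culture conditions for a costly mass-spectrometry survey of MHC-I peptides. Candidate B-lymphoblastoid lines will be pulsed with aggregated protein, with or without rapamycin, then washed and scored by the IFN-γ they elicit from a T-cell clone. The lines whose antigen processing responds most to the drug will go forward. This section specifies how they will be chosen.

Lines will be ranked on the magnitude and precision of D = ln(aggregate response ratio/peptide response ratio), each ratio being rapamycin over vehicle. Minimal peptide will run in parallel at a comparable, nonsaturating response. Differences attributable to labelled-aggregate uptake will not qualify.

We anticipate lower IFN-γ overall. Despite stimulating autophagy, washed-out rapamycin can weaken even processing-free peptide responses without visibly changing viability, uptake or MHC-I. Ranking raw changes could therefore select the most suppressed lines. D assumes proportionally equal suppression. Because prior evidence is slight, each line will be piloted.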